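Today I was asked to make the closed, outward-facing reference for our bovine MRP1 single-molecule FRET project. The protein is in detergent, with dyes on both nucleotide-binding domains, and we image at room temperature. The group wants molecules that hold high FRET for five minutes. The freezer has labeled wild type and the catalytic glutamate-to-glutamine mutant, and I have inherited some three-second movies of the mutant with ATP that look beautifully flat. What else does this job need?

I must first time how long closure lasts. Flat three-second movies and closed structures cannot establish persistence, and I should expect this mutant to reopen in about half a minute, much like wild type. I will lower the laser power, lengthen the frames, and compare the mutant, wild type plus 1 mM orthovanadate, and plain wild type, keeping ATP and substrate saturating. Vanadate is not guaranteed either, so each sample gets a closed occupancy and a bleaching-corrected lifetime. For half my molecules to last five minutes, exp(−300/τ) must reach 0.5, so I need τ above roughly 430 seconds.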